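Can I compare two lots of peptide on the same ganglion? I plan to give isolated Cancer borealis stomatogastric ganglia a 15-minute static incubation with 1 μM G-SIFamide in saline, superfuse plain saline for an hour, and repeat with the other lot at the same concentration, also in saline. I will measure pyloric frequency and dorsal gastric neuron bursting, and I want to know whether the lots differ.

Yes, test both lots on each ganglion and analyze the results as pairs. Give half the preparations the old lot first and half the new lot first, assigned at random. Record a saline incubation before each application, express each response relative to that baseline, and report the mean within-ganglion difference with its confidence interval. Handle all incubations alike, since a static well can warm by up to 3°C.

Reuse does become a problem with this peptide after a strong static exposure, meaning 10 μM in saline or 1 μM in hemolymph. One such incubation largely stops G-SIFamide from evoking the gastric mill rhythm again, despite washing. Those treatments have to be compared between ganglia.

Both of your applications are 1 μM in saline, which causes no detectable suppression. You will seldom see a full gastric mill rhythm, but that is normal for this treatment even on first use. Separate groups would cost more crabs and add animal-to-animal variation to your comparison, so keep the paired design.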